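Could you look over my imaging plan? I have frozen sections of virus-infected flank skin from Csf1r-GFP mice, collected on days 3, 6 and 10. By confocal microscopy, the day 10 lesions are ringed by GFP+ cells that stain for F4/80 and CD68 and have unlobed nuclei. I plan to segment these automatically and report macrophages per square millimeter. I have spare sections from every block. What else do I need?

Stain the spare sections for Ly6G and Ly6C before you count. Infected mouse skin can contain Ly6G+ cells, probably not derived from monocytes, that express Csf1r-GFP, F4/80 and CD68 and look mononuclear. Your software would accept them all. They can also accumulate after monocytes, so day 10 may be your most inflated count.

1. Add Ly6G clone 1A8, Ly6C and CD11b, splitting the panel across adjacent sections if necessary. Keep Ly6G with GFP and F4/80. Avoid anti-Gr-1, which binds both Ly6 antigens.
2. Set thresholds on controls lacking each antibody, and inspect z-stacks so that touching cells are not merged.
3. Count Ly6G+ and Ly6G− cells separately on all three days. The Ly6G− myeloid count is a ceiling for monocytes/macrophages, since it can include dendritic cells and eosinophils.
4. If possible, image separate CX3CR1-GFP mice. A lack of signal in Ly6G+ cells argues against monocyte origin.

Call the ring predominantly monocytes/macrophages only if most of its cells are Ly6G−. The overlap is well characterized in just one viral model, so let your sections decide whether it applies.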